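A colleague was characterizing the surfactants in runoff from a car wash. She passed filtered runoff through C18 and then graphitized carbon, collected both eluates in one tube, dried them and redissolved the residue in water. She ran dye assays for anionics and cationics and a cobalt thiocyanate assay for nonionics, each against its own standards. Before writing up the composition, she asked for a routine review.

The shared tube is the problem. C18 preferentially recovers anionics and carbon recovers cationics, so she remixed what she had partly separated. Anionics suppress the cationic color, sometimes completely, while cationics add to the apparent nonionics. Single-class standards cannot reveal either error.

She should extract fresh portions, keep the two eluates apart, and measure all three classes in each, because the separation is imperfect. For every class, she should multiply each blank-corrected extract concentration by its redissolved volume, add the two amounts, and divide by the volume of runoff extracted.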